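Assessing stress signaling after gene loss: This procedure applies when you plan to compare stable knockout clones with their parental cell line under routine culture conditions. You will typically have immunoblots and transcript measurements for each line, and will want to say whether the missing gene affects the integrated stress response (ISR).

1. Add a flow reporter of ATF4 translation before concluding against activation. In IGHMBP2-null K562 cells, it rises while phospho-eIF2α and target transcripts appear unchanged. Other knockouts need checking.
2. Normalize to a constitutive second color, but view both, because a dimmer reference mimics induction.
3. Compare vehicle with the ISR blocker ISRIB in every line, since controls have basal signaling.
4. Restore the gene to connect the signal to its loss.

If steps 3 and 4 each significantly narrow an elevation over controls, call it compatible with a mild ISR. Otherwise, report only the ratios.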